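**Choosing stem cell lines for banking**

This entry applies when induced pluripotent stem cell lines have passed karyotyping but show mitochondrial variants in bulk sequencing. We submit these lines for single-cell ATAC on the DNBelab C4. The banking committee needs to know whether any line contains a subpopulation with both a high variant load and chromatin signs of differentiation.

1. Fix washed, intact cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Detecting subpopulations requires deep mtDNA coverage in individual cells.
2. Do not substitute the formaldehyde used on 10x. On C4 it cuts the mitochondrial share severalfold and weakens transcription start site enrichment, possibly through crosslinks that hamper PCR.
3. Rinse in cold PBS, permeabilize with 0.1% NP-40 and wash, so the transposase can enter.
4. Measure coverage in a pilot before clearing any line, because experience with this preparation is limited.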